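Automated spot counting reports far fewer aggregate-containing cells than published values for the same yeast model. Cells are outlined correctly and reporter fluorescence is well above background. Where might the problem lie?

My best bet is that the spot detection settings reject real aggregates. Score about 100 cells by eye and compare with the detection overlay. If you find more, suspect the first cause below; otherwise, check the others.

1. The threshold or size filters may be too strict. Use local contrast, relax size and roundness limits, and validate against a nonaggregating control.
2. The images may miss foci. Collect stacks through whole cells at about 0.3 µm steps, without saturation, and count on maximum projections.
3. The cells may have fewer aggregates. Match the published induction time and growth phase using fresh transformants. For polyglutamine models or new Sup35 aggregation, confirm that the strain is [PIN+].

Also check the published scoring rules, since excluding dead or nonexpressing cells can change the percentage considerably. If your reporter is Sup35NM-mCherry, retest with a GFP or TagRFP-T fusion and a known [PSI+] control. The mCherry version can look diffuse despite aggregates, probably because cleavage releases soluble fluorescent fragments.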